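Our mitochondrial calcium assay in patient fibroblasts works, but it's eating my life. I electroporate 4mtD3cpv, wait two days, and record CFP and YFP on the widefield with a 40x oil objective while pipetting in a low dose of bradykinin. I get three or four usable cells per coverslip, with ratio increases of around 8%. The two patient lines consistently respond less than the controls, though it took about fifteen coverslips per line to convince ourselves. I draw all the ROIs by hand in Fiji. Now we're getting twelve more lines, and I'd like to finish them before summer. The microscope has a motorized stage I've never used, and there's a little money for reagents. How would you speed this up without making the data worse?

Your biggest gain will come from more cells per coverslip. Put 4mtD3cpv into a lentivirus, or buy an adenoviral version if available, and aim for moderate expression in most cells. The similar CFP and YFP sequences can recombine in lentivirus, so use a codon-diversified version and check both channels. Then move to a 20x objective of about 0.75 NA with 2x2 binning. Four times the area could give you 20 or more cells per recording.

Before buying virus, try electroporating mito-R-GECO1. Small rises above resting calcium barely move 4mtD3cpv, so a more sensitive sensor may need fewer coverslips. Mito-GCaMP6f or CEPIA2mt with a red reference are alternatives. Responses should be much larger than 8%, although resting levels are harder to compare and pH matters more. Check that ionomycin raises the signal beyond the bradykinin peak, since saturation could hide your phenotype. Whichever you choose, first reproduce your difference with one control and one patient line.

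Use the stage to visit two or three fields only if you can return every two seconds, since bradykinin responses are fast. Glass-bottomed eight-well chambers will probably save more time. Add an equal volume of 2x agonist for consistent mixing.

Replace hand drawing with a Fiji macro that thresholds a time-averaged image, subtracts background and exports each cell's ratio (or change over baseline for a single-colour sensor), and check it against your old ROIs.

Run each line on three separate days at matched passage, with shared controls, treating days as replicates. Include a Fura-2 well per line, because weaker bradykinin signalling would also reduce the mitochondrial response.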